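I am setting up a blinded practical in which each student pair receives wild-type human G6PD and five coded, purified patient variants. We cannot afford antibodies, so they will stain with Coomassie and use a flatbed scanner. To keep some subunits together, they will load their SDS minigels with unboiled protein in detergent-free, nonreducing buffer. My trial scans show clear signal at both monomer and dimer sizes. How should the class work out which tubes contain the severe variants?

Have them look for extra dimer that runs too slowly. Students will reason that monomers are inactive and that a strong dimer band must be healthy. Yet working G6PD largely dissociates in this system. Severe variants with poor structural NADP+ binding hold together as a slow dimer with little or no activity.

Incubate every sample identically and run the gel far enough to separate the bands around 116 kDa. Each pair should measure the upper, middle and lower dimer bands and the monomer individually, subtract background, and express each as a share of the four-band total. Combine at least three independent runs and compare with wild type by one-way ANOVA with Dunnett's test. A tube is suspect when upper dimer rises and monomer falls. Normal-looking tubes stay tied pending activity and thermostability tests.

Establish your own Coomassie baseline, because the expected 70% monomer comes from Western blots. The pattern has not held uniformly in other labs, so rehearse with wild type and defective K403Q, and check suspects by activity and size-exclusion chromatography before writing the answer key.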